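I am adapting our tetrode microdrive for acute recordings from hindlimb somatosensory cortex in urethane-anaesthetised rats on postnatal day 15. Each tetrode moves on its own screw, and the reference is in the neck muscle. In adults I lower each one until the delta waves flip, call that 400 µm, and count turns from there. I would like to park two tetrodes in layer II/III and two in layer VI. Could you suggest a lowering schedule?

Count turns from the pia. At days 14–16, delta flips gradually around 750–900 µm, in layers IV–V, so calling that 400 µm would leave your tetrodes 350–500 µm deeper than intended. The largest negativity also lies in layer VI, compared with V in adults. The layers already have adult-like thickness, but their middle-layer synaptic currents are immature, so adult landmarks cannot be copied or scaled.

Try about 200 µm for positive superficial waves and 1,500–1,600 µm for negative deep ones. These are estimates from limited evidence, so map several pups and confirm positions with marking lesions.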